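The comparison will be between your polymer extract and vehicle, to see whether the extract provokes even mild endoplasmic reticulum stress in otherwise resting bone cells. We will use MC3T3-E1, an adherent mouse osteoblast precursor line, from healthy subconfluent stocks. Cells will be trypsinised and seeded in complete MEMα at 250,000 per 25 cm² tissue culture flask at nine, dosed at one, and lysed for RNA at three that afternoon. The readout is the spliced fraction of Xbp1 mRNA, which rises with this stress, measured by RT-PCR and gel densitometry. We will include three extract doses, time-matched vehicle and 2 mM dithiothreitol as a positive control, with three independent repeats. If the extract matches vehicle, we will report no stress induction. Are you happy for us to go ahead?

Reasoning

Is there enough material to measure? A seeding of 250,000 cells on 25 cm² gives 10,000 per cm², so crowding and nutrient depletion are negligible over six hours. At roughly 10 to 20 pg of RNA per cell, each flask should hold 2.5 to 5 µg, which is ample for RT-PCR.

Is two hours of exposure enough? IRE1 splices existing Xbp1 mRNA, and dithiothreitol triggers this within an hour, so the positive control should work. An extract acting through gradual protein accumulation could take longer, but that only limits the conclusion to the exposure tested.

What state will the cells be in at one o'clock? Four hours earlier they will have been stripped of surface proteins, detached and moved into fresh serum. Attachment takes an hour or two, while spreading and rebuilding the surface and matrix take many more, and those replacement proteins pass through the endoplasmic reticulum. Spliced message also takes time to clear. With a half-life of, say, two hours, an eighth of any initial burst would remain at lysis, and more if the stimulus persisted. The whole experiment therefore falls within recovery from passage.

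Would the matched vehicle take care of that? It shares the background, but it cannot restore lost sensitivity. For illustration, a mild stress might raise splicing from 5% to 15% in settled cells. If replating had already pushed it to 30%, varying by ten points between days, that increment could vanish in three repeats read from gels. Dithiothreitol could still drive splicing towards completion, so the assay would look sound while missing the effect of interest.

I would change the timing before going ahead. I cannot predict the size of the replating response, but I think a false negative is a real risk, and I am confident these cells would not be resting. Seed them 24 to 48 hours ahead, dose while subconfluent without a medium change, and confirm that vehicle splicing is low before reporting no induction at two hours.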